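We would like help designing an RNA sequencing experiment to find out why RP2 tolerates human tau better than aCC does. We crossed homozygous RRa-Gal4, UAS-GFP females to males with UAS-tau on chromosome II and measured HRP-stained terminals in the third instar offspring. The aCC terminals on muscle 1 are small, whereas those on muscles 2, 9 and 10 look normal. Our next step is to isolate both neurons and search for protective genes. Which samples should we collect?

Establish that RP2 actually receives tau before you pay for sequencing. Your larvae have a single driver-GFP chromosome, and at third instar that generally labels aCC alone. RP2 appears with two copies. Its apparent tolerance may therefore reflect little exposure, and sequencing would yield differences between the cells that have nothing to do with protection.

1. Stain the existing genotype for GFP and HRP. Green terminals on muscle 1, with HRP-only terminals on muscles 2, 9 and 10, mean that you should treat these data as an aCC experiment.
2. Calling the driver-GFP chromosome D, use double balancers to make UAS-tau/UAS-tau; D/D. Cross this to D/D to obtain UAS-tau/+; D/D larvae. If the parents must stay balanced, use Tubby or fluorescent balancers so that you can reject carriers as larvae.
3. Raise D/D controls without tau alongside them. These are not valid controls for your earlier heterozygotes, and muscles 9 and 10 cannot serve as untargeted references in the new animals.
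4. Run a pilot at your intended stage and temperature. The dosage effect rests on qualitative images of one stock, and other labs' findings are mixed. Locate RP2 posterior to aCC, and tally the fraction of hemisegments labeled on each of the four muscles.
5. Measure tau staining separately in each neuron. Missing GFP does not exclude weak Gal4 activity, and one copy can drive expression in both cells in embryos and first instars. Equally, visible GFP does not prove equal tau levels.
6. Repeat the terminal measurements, including only boutons traceable to the neuron concerned.

If RP2 stays healthy at tau levels comparable to those that harm aCC, collect both cell types from two-copy larvae with and without tau, in independent replicates, and compare their responses. If RP2 now deteriorates as much as aCC, the reason for the search has gone.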